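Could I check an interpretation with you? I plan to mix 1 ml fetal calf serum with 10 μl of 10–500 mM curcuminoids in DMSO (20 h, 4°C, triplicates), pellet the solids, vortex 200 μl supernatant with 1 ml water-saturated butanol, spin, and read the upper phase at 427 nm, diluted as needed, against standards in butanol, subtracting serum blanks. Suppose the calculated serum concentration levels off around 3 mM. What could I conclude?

Your readout relies on assumptions that suit a free dye in simple solution: it must enter the organic phase readily and absorb there as the standard does. Serum differs because most of the curcuminoid is bound to protein, so I would first ask whether one extraction releases it. That binding is noncovalent, however, and five volumes of butanol disrupt proteins and lipoproteins while providing a much better solvent. Even a partition coefficient of only 10 would recover about 98%, and these compounds should favour butanol more strongly than that. A constant fractional loss would also lower the plateau without creating one. Substantial retention would probably show as a distinctly yellow interface or lower phase.

You can check recovery within your existing series. Your additions give about 0.1–5 mM, so the low doses without pellets should read close to their nominal concentrations. The extract itself is unlikely to saturate, since 3 mM in serum becomes only about 0.6 mM in butanol.

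The other consideration is that dilution from DMSO bypasses crystal dissolution and can load serum beyond what powder would achieve. That affects what you call the number, but the measurement remains valid.

You could conclude that this serum retains about 3 mM total curcuminoids in its supernatant when loaded from DMSO, at about 1% solvent after 20 h at 4°C, with the excess precipitating. Most is presumably carried by serum proteins. Report it as the apparent solubilisation capacity under those conditions; incomplete extraction is unlikely to change it materially.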